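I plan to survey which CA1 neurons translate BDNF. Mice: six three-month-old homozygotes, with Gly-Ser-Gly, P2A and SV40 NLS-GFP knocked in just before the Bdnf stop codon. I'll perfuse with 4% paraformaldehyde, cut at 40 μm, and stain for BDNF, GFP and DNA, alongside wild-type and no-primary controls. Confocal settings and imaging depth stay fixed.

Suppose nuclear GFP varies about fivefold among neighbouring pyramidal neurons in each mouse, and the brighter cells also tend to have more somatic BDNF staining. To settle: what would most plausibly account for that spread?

Your controls establish staining specificity, but they cannot show that nuclear GFP faithfully counts rounds of BDNF translation. If the survey misled you, one candidate would be failed P2A skipping. However, GSG-P2A is usually efficient, and any fusion protein would follow BDNF's signal peptide into the secretory pathway, away from the nucleus. To create a fivefold nuclear spread, skipping would have to range from, say, 90% to 18% among neighbours carrying the same construct. That is implausible, and it would not readily explain why brighter nuclei accompany more BDNF.

The other unseen step is GFP turnover. GFP persists for roughly a day or longer, whereas BDNF is transported and secreted. This will loosen their correlation and blur timing, but fivefold differences in GFP degradation among neighbouring pyramidal cells are unlikely.

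The most plausible explanation is therefore real cell-to-cell variation in BDNF synthesis, probably driven largely by differences in Bdnf transcription with activity history and pyramidal subtype. The agreement with somatic BDNF supports that reading. Treat nuclear GFP as a relative measure of synthesis accumulated over the reporter's lifetime. It does not give the translation rate at perfusion or the efficiency per mRNA.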